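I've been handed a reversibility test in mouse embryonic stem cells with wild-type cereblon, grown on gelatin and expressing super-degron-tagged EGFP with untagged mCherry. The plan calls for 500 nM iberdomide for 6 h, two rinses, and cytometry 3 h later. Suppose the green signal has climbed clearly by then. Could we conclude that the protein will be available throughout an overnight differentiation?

We would be using one early reading to vouch for a whole night, after giving much more compound than the effect requires. Once a response is saturated, the surplus hardly shows during treatment, yet it can matter after withdrawal. Probably some remains in the cells and keeps working, although that hasn't been proved.

Our 500 nM is at least several hundred times the half-maximal dose. In these cells, after 0.1–1 μM, tagged EGFP climbs at 3 h and drops again by 6 h, even with a second wash. So our reading would land on the temporary rise, and we'd assume a steady supply during hours when the protein was actually declining. I could conclude only that some signal had returned by 3 h.

The dose determines whether recovery lasts, so I'll change it to 10 nM for 6 h. That depletes almost as quickly, and should give about 70% of baseline at 3 h, with much the same at 24 h. I'll sample before treatment and at 0, 3, 6 and 24 h after washout, normalising to mCherry and then to identically washed vehicle wells. I'll claim sustained, partial recovery only if both later values stay near or above the 3 h one.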